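When does a large effect look small?

People who have practised a repeating sequence of responses slow down when it is replaced. They start adapting within a few repetitions, so averaging the whole replacement block probably understates the initial disruption.

Bacterial biofilm assays dissolve the stain from a surface ring and a bottom film together. Oxygen-free respiration can boost mainly the bottom, yet a heavy ring hides this. Both measurements merge unequal responses.

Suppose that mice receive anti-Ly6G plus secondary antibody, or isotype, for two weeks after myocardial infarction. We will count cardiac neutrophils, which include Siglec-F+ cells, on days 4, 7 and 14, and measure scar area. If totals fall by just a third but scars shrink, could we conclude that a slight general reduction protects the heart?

| Role | Sequence | Biofilm | Heart, possibly |
|---|---|---|---|
| Strong response | Early trials | Bottom | One subset |
| Weak response | Later trials | Ring | The other |
| Merged measure | Block average | Total stain | Total count |

The apparently slight reduction could conceal one subset's near disappearance.

In nasal tissue, this regimen can deplete Siglec-F+ neutrophils more consistently than Siglec-F− ones, for unknown reasons. Reports are mixed even there, so the heart needs its own check. Stain Ly6G intracellularly, divide the cells by Siglec-F, and report both absolute counts against controls on all three days. Smaller scars would implicate whichever subset fell, without proving it solely responsible, because the antibody targets both.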